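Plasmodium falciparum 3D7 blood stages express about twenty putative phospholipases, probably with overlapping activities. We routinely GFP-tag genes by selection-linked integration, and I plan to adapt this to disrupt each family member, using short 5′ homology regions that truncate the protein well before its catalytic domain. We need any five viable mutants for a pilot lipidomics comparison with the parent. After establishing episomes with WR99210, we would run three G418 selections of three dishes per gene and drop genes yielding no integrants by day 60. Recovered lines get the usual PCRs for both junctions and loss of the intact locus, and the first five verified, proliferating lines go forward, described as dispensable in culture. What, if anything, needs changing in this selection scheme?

The main weakness of selection-linked disruption is that failure is ambiguous. G418 resistance depends on the target's own promoter, so a weakly expressed gene may yield nothing even if it is dispensable, and short homology regions make integration rarer. That would matter if you called the dropped genes essential or needed particular ones, but you need any five of about twenty. A 25% recovery rate seems a reasonable expectation for an expressed and probably redundant family, with nine dishes per gene and 60 days for rare integrants to emerge.

The more relevant question is whether a recovered line could mislead you. Parasites might survive G418 while carrying only episomes or an integration elsewhere, but your junction PCRs would exclude those. A mixed population, or a duplication preserving a functional copy, would be caught by your test for loss of the intact locus.

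Could a correct integrant still make active enzyme? A single crossover leaves the downstream coding sequence in the genome, but separates it from its promoter by the plasmid. The product of the native promoter ends well before the catalytic domain, so loss of that enzyme's activity is the sound expectation.

Overlapping activities could let another phospholipase cover for the missing one, and the parasites might adapt during selection. Neither contradicts "dispensable in culture", which claims only that they proliferate with the gene disrupted. Taking the first five will favour readily targeted genes and healthy mutants, whose lipid changes may be modest. That limits how far you can generalise to the family, but your pilot does not require a representative sample.

Nothing in the selection scheme needs changing. Run it as planned and take the first five verified, proliferating lines forward.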